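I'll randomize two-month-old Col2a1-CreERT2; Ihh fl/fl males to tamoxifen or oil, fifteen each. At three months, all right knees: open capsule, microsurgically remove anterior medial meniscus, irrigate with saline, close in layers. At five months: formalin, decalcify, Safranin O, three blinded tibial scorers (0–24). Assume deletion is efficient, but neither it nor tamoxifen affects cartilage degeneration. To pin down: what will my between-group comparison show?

With deletion and tamoxifen both assumed neutral for degeneration, a difference would have to come from something else that separates your groups. Oil can irritate locally, but both groups receive it if it is also your tamoxifen vehicle, and dosing precedes surgery by weeks.

Opening the capsule causes bleeding and inflammation, saline can stress superficial chondrocytes, and sutures provoke a local reaction. These could add some damage, but it should be small beside two months of loading without the anterior meniscus, and it falls equally on both groups. You would need shams to attribute damage specifically to meniscectomy, but not for this comparison.

Formalin and especially acid decalcification can leach proteoglycan and weaken Safranin O staining. Tamoxifen can increase bone mass, so this could matter if treated knees were decalcified for much longer. With a common schedule and mixed staining batches, any loss should be shared, and it would not create clefts or erosion.

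Ihh deletion can also disrupt the growth plate, which might reveal the group to your scorers. That is unlikely to move structural scores much, and cropping images to the articular region removes the cue.

You should see osteoarthritis in both groups, mainly on the medial tibial plateau, with proteoglycan loss, fibrillation and variable erosion. The 0–24 scores should overlap broadly, with no difference between tamoxifen and oil beyond sampling variation.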